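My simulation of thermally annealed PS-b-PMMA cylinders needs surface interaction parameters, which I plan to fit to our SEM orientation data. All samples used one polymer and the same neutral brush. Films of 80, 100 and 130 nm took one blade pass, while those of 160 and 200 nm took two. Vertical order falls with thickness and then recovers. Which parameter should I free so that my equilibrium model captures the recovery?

Free none yet, because the recovery coincides with your switch to two passes. Stacked coats seem to microphase-separate before they merge, so a long-annealed film can retain an orientation selected in its thinner layers. An equilibrium fit would mistake that history for surface energetics.

Compare the 160 and 200 nm stacks with your 80 and 100 nm films, respectively, and check cross-sections for fused vertical cylinders. Test this explanation by casting both larger thicknesses in one pass. If the recovery disappears, exclude the stacks and fit only single coats whose orientation has stopped changing.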